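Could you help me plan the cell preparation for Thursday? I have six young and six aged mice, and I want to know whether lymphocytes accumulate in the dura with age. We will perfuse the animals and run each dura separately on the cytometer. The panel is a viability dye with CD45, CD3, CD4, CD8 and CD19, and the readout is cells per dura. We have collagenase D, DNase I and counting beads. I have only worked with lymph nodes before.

Digest each dura straight after dissection, and stain the suspension as usual.

The order of work becomes a concern when dural T cells must be stimulated for hours to reveal their cytokines. Dissociated dural cells are reported to survive that treatment poorly, so those experiments call for stimulating the whole tissue before digestion. Your antibodies all recognize surface markers that need no stimulation, so a culture step would gain you nothing.

1. After perfusion, peel each dura from its skullcap in ice-cold PBS. Collect the same area from every mouse, since incomplete peeling will lower your count. Alternate young and aged animals so that neither group waits longer.
2. Place each dura in 1 mL RPMI containing 2% serum, 10 mM HEPES, 2.5 mg/mL collagenase D and 125 µg/mL DNase I. Incubate for 30 minutes at 37°C. These are working amounts rather than proven optima.
3. Vortex, pipette firmly and pass the sample through a 70 µm filter.
4. Wash twice in cold PBS and transfer to a V-bottom plate. Remove supernatants carefully, because the pellet may be invisible.
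5. Stain with the viability dye, block Fc receptors and add your surface antibodies, keeping the cells cold and dark. Wash afterwards.
6. Add a known number of counting beads and acquire as much of each sample as possible.
7. Gate live, single CD45+ cells, then B cells and the two T cell subsets. For each population, cells recovered equals cell events multiplied by beads added, divided by bead events.

Compare the age groups using one value per mouse, and describe the counts as cells recovered per dura, since every preparation loses some.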